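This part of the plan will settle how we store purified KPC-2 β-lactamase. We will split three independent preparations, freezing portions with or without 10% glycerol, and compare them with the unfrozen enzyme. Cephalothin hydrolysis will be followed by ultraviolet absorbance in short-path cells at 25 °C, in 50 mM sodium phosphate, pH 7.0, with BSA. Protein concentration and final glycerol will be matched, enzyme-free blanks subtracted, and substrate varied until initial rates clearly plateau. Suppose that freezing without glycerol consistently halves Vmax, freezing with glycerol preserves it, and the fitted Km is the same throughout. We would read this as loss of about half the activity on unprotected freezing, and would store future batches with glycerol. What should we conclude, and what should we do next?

Let's see whether anything other than freezing damage could halve that Vmax. Reading Vmax as the amount of activity requires initial rates, saturating substrate and equal enzyme input. You match protein and reach a clear plateau, so a poorly constrained extrapolation is not the explanation. Cephalothin absorbs strongly at high concentration, which could distort the plateau, but the short-path cells address that, and the same optics apply to every sample.

Could the enzyme's own kinetics fool us? From what I know of KPC-2, some substrates, notably ceftazidime, are hard to saturate and can give burst kinetics. Cephalothin is a good substrate that turns over readily, so I see no reason to import that problem. Nor does this class A enzyme need zinc, which phosphate might otherwise compromise, or the carbamylated lysine that makes class D enzymes sensitive to bicarbonate.

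Might glycerol simply improve the assay, through viscosity or by reacting with the acyl-enzyme? Its final concentration is matched, so those effects are shared. BSA limits adsorption of dilute enzyme, the blanks remove spontaneous hydrolysis, and splitting three independent preparations makes one bad batch an implausible cause.

Sodium phosphate can acidify sharply as it freezes, which might contribute if it is also your storage buffer. But that would be a mechanism for the loss you measured, and glycerol would still have prevented it. Similarly, half the Vmax with unchanged Km fits half the molecules being inactive, although it cannot exclude all of them turning over more slowly. Your conclusion only concerns activity, and both possibilities lead to the same storage choice, so an active-site titration would not change what you do.

I am therefore confident in your reading. Unprotected freezing costs about half the cephalothin-hydrolysing activity per unit of protein, and 10% glycerol preserves it under the conditions tested. Freeze future batches with 10% glycerol in the same way and get on with the project.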